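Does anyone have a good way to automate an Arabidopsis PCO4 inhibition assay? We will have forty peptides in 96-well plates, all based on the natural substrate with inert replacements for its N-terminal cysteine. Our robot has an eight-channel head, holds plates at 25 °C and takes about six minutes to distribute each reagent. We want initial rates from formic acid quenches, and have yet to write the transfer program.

Think about what will be sitting in each well between passes. Sequential dispensing creates incubations that nobody intended, and one of them could pair the enzyme with a decoy substrate. Proteins do not always spring back as soon as a ligand is displaced, so that pause can influence the rate measured afterwards.

A program that dispenses peptide, then enzyme, then substrate would give you about six minutes of such contact. For PCO4 that is enough to lift rates to several times the vehicle value, probably by shifting the enzyme into a more active conformation. Your software could flag real inhibitors as activators while the control wells looked perfectly normal.

Write the program so that candidate and substrate arrive in one transfer. Build one plate containing 400 µM candidate, 40 µM substrate and 10 mM TCEP, and another containing 0.2 µM enzyme, 40 µM Fe(II) and 2 mM ascorbate, both at pH 8. After six minutes apart, combine equal volumes, working in batches small enough to quench at 0, 0.5, 1, 1.5, 2 and 5 minutes.

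Test preincubation deliberately in other wells by moving the candidate to the enzyme plate, and include vehicle and unrelated peptide in both versions. Have the software pick hits only from the single-transfer wells, where the rate falls below vehicle by more than the controls vary.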